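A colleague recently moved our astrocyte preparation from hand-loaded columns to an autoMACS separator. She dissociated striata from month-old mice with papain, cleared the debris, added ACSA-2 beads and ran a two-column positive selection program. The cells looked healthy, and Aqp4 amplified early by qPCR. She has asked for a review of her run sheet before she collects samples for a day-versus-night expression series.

Run a depletion with anti-O4 beads before any ACSA-2 beads touch the sample, then select astrocytes from the negative fraction. Otherwise, about a third of the product may be oligodendroglia, however early Aqp4 amplifies. Some probably bind ACSA-2 beads themselves, so neither automation nor a second column is likely to shed them. Depletion should lift purity from around 60% to around 85%, although those estimates are poorly established. Confirm the gain on this instrument by processing half a suspension each way and staining for ACSA-2, O4 and viability.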